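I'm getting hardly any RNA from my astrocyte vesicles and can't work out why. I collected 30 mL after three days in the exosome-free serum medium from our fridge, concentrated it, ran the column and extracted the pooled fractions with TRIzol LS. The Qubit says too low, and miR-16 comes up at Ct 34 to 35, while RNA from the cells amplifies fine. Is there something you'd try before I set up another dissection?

My best bet is that you're starting with very little RNA and losing much of it during precipitation. Astrocyte vesicles from 30 mL may yield only a few nanograms, so "too low" on the Qubit is normal. Ct 34 to 35 is near background, though, and your cell RNA doesn't test recovery at such low input.

I'd concentrate the pooled fractions to 250 µL on a 10 kDa regenerated cellulose filter, add 750 µL TRIzol LS, then spike in cel-miR-39. Add 15 µg GlycoBlue to the aqueous phase, precipitate with isopropanol overnight at −20°C, and spin at 12,000 g or more for 30 minutes at 4°C. Wash twice with 75% ethanol and resuspend in 10 µL. An miRNeasy Micro kit is a good alternative.

Next, the vesicles could be sticking to the concentrator or eluting outside your pool. Rinse the membrane when recovering the sample, avoid spinning it dry, and check individual fractions by particle counting or CD81 blot. Vesicles emerge just after the void volume, ahead of most protein.

Also ask how that fridge medium was made, and when. Serum depleted by ultrafiltration loses much of its protein and growth factors, which could reduce output. If cell counts lag behind those in normal medium, use fresh medium with commercial depleted serum.

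Before dissecting, extract spiked PBS and any leftover fractions, and compare them with the equivalent spike added directly to reverse transcription. Poor recovery points to extraction, while good recovery with late miR-16 points upstream. If diluting the RNA fivefold delays the Ct by much less than 2.3 cycles, you have inhibitor carryover and should reprecipitate. Process 30 mL of unused medium too, because depleted serum still contains miR-16 and could explain your entire signal.

If recovery is good but the signal stays weak, pool 100 to 150 mL from successive harvests of any remaining cultures, freezing the cleared medium at −80°C as you go.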